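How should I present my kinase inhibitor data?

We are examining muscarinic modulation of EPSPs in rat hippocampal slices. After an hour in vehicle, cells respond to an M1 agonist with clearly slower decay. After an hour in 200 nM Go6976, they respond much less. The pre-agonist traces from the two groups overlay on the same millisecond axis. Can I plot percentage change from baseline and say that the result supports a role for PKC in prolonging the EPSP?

Yes, that plot and that wording both fit your data. Work out the percentage change in decay time constant for every cell, show the individual points, and give the difference between Go6976 and vehicle with its confidence interval.

This sort of experiment misleads when the pretreatment has already lengthened the EPSP. The CK2 inhibitor TBB is an example, since it can slow decay even after SK channels have been blocked. The agonist then seems to fail although it continues to suppress SK current, and setting each baseline to 100% makes the cause invisible. Someone in that position needs to test the kinase on apamin-sensitive current under voltage clamp.

Your pre-agonist traces overlay in real time units, so Go6976 has not used up the room for slowing. Both groups started from the same place, and you can read the smaller response in the normal way.

Experience with kinase inhibitors is uneven across labs, so look at that overlay again whenever you change compound or preparation. For this figure, include it as an inset and go ahead.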